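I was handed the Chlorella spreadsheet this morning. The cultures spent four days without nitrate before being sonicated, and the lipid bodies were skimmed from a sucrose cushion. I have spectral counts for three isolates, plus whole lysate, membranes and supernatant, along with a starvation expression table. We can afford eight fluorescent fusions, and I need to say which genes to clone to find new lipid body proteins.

The usual move would be to demand enrichment and set the bar with the major lipid droplet protein, but that protein can be unenriched against all three controls in usable material. Debris dilutes our skim, and sonication may have spread coat protein through the other fractions. Its ratio can't give me a cutoff or tell me to start over. I'll ask whether it is plentiful and whether the droplets look intact when stained.

What I need most is an abundance ranking. I'll take proteins seen in all three isolates with two or more peptides, divide counts by length, scale each sample to sum to one, and average. Being in the top tenth is enough for consideration. After I set aside obvious contaminants, most of my eight will come from the head of that list.

Between close neighbors I'll favor the one enriched over every control, while saving two or three slots for plentiful proteins with flat ratios, especially coat-like ones. A scarce protein won't move up because starvation induces it, and an abundant one won't move down for lacking a hydrophobic anchor.

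Support for this ordering is thin. I'll check each fusion against Nile red and expect only a minority to overlap.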